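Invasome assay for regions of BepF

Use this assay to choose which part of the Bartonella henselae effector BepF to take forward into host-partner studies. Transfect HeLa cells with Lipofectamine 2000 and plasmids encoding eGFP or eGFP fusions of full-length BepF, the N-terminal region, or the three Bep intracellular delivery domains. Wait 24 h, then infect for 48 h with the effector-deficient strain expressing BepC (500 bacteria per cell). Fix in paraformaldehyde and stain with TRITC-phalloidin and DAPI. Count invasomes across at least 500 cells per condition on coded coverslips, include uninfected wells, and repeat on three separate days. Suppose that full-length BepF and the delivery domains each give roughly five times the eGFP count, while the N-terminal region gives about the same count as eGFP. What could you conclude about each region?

A transfected HeLa cell spends a day recovering and making the fusion protein, then two days receiving BepC from bacteria gathering on its surface. Division dilutes the plasmid, so it may hold less fusion protein at fixation than at infection. That would matter if expression vanished before invasomes assembled, but transient expression usually covers this period, and the fivefold responses show that enough remained. Stress from the lipid and heavy inoculum is shared by the eGFP cells, so it is an unlikely explanation for the difference.

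The cell might also degrade the N-terminal fragment, leaving it silent for lack of protein. To hide an activity like that of full-length BepF, the loss would have to be substantial and specific to that construct. This is possible, but nothing here suggests it. Comparable GFP-positive fractions and an anti-GFP blot showing an intact fusion would settle it. More importantly, degradation of that fragment cannot explain why the delivery domains work without it.

You could conclude that the region containing the three delivery domains is sufficient to supply BepF's invasome-promoting activity when BepC and the bacteria are present. The N-terminal region is dispensable in this assay and shows no activity alone, with that last point depending on its being expressed intact. It could still have other roles during infection. Take the delivery domains forward into the host-partner studies, using full-length BepF as the reference.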